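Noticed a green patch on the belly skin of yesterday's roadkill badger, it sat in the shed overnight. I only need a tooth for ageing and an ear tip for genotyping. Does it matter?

No, it doesn't matter for either sample. The green is ordinary early decomposition, caused by gut bacteria reacting with blood pigment, and it usually shows on the belly first. The tooth is unaffected, and the ear cools quickly and is far from the gut, so it should genotype well. Just take the samples today, or chill the carcass until you can.

1. Do the ear first, so that it stays clean. Choose the drier, less damaged one, wipe off any dirt, and cut a piece about 5 mm square with a fresh blade.
2. Put it in 95 to 100% ethanol, using at least ten times the tissue's volume, and keep it cool. Change the ethanol after a day or two if it discolours. If you have none, freeze the piece in a clean tube at minus 20 degrees Celsius. Avoid formalin and methylated spirit, which can spoil the DNA work.
3. Take a spare from the other ear and store it separately, as it will be your fallback if the first extraction fails.
4. Pull the tooth type your ageing lab specifies, keeping the root intact because that is where the cementum layers are read. Cut the gum all round, loosen the tooth patiently with an elevator, and ease it out. Badger canines are very firmly rooted, so if it resists, saw off that part of the lower jaw and freeze it or send it whole.
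5. Let the tooth dry in a paper envelope, without bleaching or boiling it. Label everything with the animal's number, date, location and sex, using pencil for the ethanol tube because ink runs.

Badgers can carry bovine TB, so wear gloves, cover any cuts, and work somewhere well ventilated, with an FFP3 mask and hand tools for the jaw. Leave the abdomen closed, disinfect your tools afterwards, and double bag the carcass for disposal.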